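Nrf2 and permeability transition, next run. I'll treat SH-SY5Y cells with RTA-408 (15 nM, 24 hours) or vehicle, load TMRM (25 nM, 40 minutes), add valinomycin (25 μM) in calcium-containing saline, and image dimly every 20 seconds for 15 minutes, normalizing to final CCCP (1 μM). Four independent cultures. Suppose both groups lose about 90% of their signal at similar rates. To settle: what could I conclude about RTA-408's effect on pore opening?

I need to ask what makes the TMRM leave, because it reports membrane potential, and pore opening is only one way to lose that. Valinomycin carries potassium across the inner membrane. With roughly 140 mM potassium in the cytosol, the resulting influx collapses the potential whether the pore is open or shut. Nanomolar concentrations can do this, so 25 μM is an overwhelming dose. Calcium in the saline doesn't turn it into a calcium overload challenge, and depolarization actually removes the driving force for mitochondrial calcium uptake. Swelling might lead to some secondary pore opening, but the dye would already be leaving.

Could that direct effect cancel between groups, leaving a pore difference visible? Only if pore opening accounted for a substantial share of the loss. Here I expect both groups to depolarize almost at once, with the decay rate largely set by dye escaping from the cells. Even complete pore protection could give the same trace.

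I also wonder about the normalization, since Nrf2 activation could change resting potential or dye loading. CCCP defines the depolarized floor, but scaling to it can hide different starting points, and it says nothing about how depolarization happened. That is worth checking in the raw intensities, though it is minor beside the choice of trigger.

I could therefore conclude only that RTA-408 did not prevent valinomycin-induced depolarization. Similar 90% losses would leave its effect on pore opening unanswered. I would instead measure calcium retention capacity in digitonin-permeabilized cells, supplying respiratory substrates and repeated calcium pulses, with cyclosporin A as the positive control. If I need intact cells, I would use a titrated calcium challenge with calcein-cobalt imaging, first confirming that cyclosporin A delays the response. A shift with RTA-408 in that setting would be evidence about the pore.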